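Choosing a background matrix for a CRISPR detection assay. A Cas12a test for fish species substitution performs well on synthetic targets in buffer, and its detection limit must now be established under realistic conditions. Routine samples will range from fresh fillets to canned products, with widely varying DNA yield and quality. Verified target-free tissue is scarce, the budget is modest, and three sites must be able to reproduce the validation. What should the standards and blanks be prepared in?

I'd use a single lot of commercial salmon or herring sperm DNA in low-EDTA TE, choosing a species unrelated to your target. It is cheap, plentiful and easy to share between sites. Confirm that it is negative in the complete assay, and use calf thymus DNA if it cross-reacts.

Prepare standards and blanks at one fixed background, say 50 ng per reaction, then check the lowest and highest loads you expect. Spike with quantified genomic DNA from an authenticated target specimen, and have one site distribute frozen, single-use aliquots in low-binding tubes. Bracket the limit with a dilution series, then confirm it at each site with at least 19 positives from 20 replicates, alongside a similar number of blanks.

Purified carrier doesn't reproduce inhibitors or processing damage, so save your verified tissue for a small confirmation panel of fresh, cooked and canned extracts. Test these unspiked and at about three times the limit, with an internal amplification control. For canned products, fragment the target to roughly 100 to 200 bp, since intact spikes overstate sensitivity, and report a separate limit if it differs.

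Pooled negative extract is the better background if one product type dominates your testing, but it is harder to replace consistently.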